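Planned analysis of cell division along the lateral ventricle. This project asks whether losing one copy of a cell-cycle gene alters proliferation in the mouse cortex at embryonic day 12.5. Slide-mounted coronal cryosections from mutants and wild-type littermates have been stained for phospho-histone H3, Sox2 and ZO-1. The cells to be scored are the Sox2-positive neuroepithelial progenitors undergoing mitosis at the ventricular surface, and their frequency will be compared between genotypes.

Counts at this surface become unreliable when they concern macrophages perched on the luminal side, which are easily dislodged unless thick slices are sealed in agarose ahead of staining. Dividing progenitors, however, belong to the epithelium itself. They are packed among their neighbors and joined to them by adherens junctions, so the slides already prepared will serve.

An observer unaware of genotype will image evenly spaced sections at matched cortical levels, rejecting any with a torn or obliquely cut lining. The observer will trace the ZO-1 border and count the cells along it that carry both Sox2 and phospho-histone H3, using one distance limit from the border throughout. Section thickness and imaging depth will be the same for all animals.

Each embryo will contribute one value, its summed mitoses divided by its summed border length, expressed per 100 µm. Genotypes will be compared in a linear model with litter as a blocking factor, and the estimated difference will be given with its confidence interval.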